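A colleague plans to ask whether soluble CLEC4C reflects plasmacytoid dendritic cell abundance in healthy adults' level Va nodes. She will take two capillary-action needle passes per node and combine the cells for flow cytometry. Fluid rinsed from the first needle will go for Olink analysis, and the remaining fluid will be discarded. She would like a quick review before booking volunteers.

These protein readings come from the tiny amount of material rinsed out of a needle, so the choice of rinse matters. In healthy Va nodes, the second needle's initial rinse carries more signal overall and varies less among donors than the first needle's. Her plan discards it. It may look bloody, but blood handled identically gives less signal.

She should keep that initial 1 mL PBS rinse separate and pool only cells. She should then measure CLEC4C in its supernatant and in a matching needleful of the donor's finger-prick blood, processed alike, and pursue the correlation if the aspirate reads higher.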